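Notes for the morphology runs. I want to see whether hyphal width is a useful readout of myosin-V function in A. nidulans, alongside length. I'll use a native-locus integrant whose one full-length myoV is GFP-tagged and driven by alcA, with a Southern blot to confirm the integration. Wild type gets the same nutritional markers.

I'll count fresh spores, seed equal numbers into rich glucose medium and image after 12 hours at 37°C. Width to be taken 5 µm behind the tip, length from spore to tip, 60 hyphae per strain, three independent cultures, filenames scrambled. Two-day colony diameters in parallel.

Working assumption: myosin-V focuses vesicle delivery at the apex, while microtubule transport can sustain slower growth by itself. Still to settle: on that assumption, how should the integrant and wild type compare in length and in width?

Let's start with what the integrant is in this medium. Glucose represses alcA, and the only full-length myoV sits behind that promoter, so we are comparing wild type with a myosin-V depletion strain. That suits the question, and we should expect little or no GFP signal.

A promoter shutoff works best in growing cells that dilute their existing protein, whereas we are starting with dormant spores. If they were made on glycerol or an inducing medium, they might carry some myosin-V. To erase the difference, that stock, plus any promoter leak, would have to support the tips for most of the 12 hours. Germ tubes emerge at roughly five to seven hours, and cell volume increases many times over by imaging, so carryover might soften the early phenotype but is unlikely to hide it.

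Next, measuring width at a fixed distance assumes a tube that has reached its full diameter by that point. Wild-type hyphae, roughly 2 to 3 µm across, have largely done so 5 µm behind the tip. We would be misled if the integrant's germ tubes were so short that this position fell on the swollen spore. But with microtubules sustaining extension for several hours, we expect tubes tens of micrometres long, so the measurement should still land on hypha.

Now we follow the vesicles. They still reach the apical region along microtubules, but with little myosin-V they fuse over a broader area. Wall expansion is spread more widely, so each addition of material produces more girth and less forward advance.

We should therefore find that the integrant is shorter and wider than wild type at 12 hours, still forming polarised hyphae, though probably less regular ones, with smaller, more compact colonies at two days. Width is a useful companion to length because slow growth alone would shorten hyphae, while widening points to less focused delivery.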